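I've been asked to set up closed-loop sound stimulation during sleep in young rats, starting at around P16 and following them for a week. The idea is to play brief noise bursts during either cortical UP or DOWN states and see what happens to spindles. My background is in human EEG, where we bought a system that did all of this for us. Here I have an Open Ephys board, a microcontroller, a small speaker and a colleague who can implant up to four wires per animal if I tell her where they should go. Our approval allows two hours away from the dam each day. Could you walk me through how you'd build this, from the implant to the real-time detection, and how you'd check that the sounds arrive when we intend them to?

I'd detect states from a bipolar cortical recording and let the microcontroller generate the sound. Ask for two 50 µm insulated wires in somatosensory cortex, at roughly 200 and 1,500 µm, one neck EMG wire, and a combined reference and ground over the cerebellum. The cortical pair should straddle the polarity reversal, so subtracting them enlarges slow waves. Around P16, deep currents dominate and the reversal can lie near 750 to 900 µm, versus about 400 in adults, so a wire at 1,000 µm may see little. Those depths apply to hindlimb cortex under urethane and may differ in natural sleep, so check them in a few pilot pups at both ends of your age range. Implant around P14, keep the cap light and smooth, and watch weight and the dam's acceptance.

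Record in a warm nest with a counterbalanced cable, allowing for handling within your two hours. Use the first session as a baseline. Sample at 30 kHz so that spikes can confirm which polarity means DOWN, since that is when firing stops.

For detection, downsample to 1 kHz and enable stimulation after about 10 seconds of high delta and low EMG. Apply a gentle causal filter, around 0.5 to 30 Hz, because narrow filters add delay. Start with the Crossing Detector plugin at about two standard deviations for DOWN, and use the return crossing for UP. Reset thresholds and recheck polarity daily, as the signal matures quickly and the reversal may move upward. If you consistently land late, shorten the software buffer first, then try phase prediction.

Have the trigger play a stored 20 to 50 ms noise burst with 5 ms ramps, starting near 55 dB SPL at the pup and staying below arousal. Hearing is still maturing, so check evoked responses daily. Interleave UP, DOWN and silent sham trials for each state, at least 3 to 5 seconds apart, and compare spindles at roughly 8 to 16 Hz against the matching shams.

To verify timing, record the trigger and a microphone at the nest on the Open Ephys board. Aim for under 20 to 30 ms from threshold crossing to sound, remembering that the response takes another 10 to 20 ms or more to reach cortex. Finally, score the state at that delay offline on sham trials, where no evoked response confuses things.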